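Biochemists studying the protein LC3B usually take its faster gel band to be the form attached to membrane lipid. In purified reactions, however, a soluble intermediate can run at the same position. Measuring the whole band then exaggerates attachment, and can make an inactive reaction look productive.

Users of sizing columns can be similarly misled. A protein with six subunits may emerge where four are expected, because shape and dissociation affect its passage as well as mass. In each case, arrival at the expected place is accepted as proof of identity, although something else can arrive there too.

Consider this in planning projects such as the following.

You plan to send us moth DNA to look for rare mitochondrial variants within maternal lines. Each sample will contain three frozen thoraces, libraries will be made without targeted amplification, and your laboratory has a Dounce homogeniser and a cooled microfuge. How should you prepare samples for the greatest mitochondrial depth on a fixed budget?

With this equipment, you will be defining mitochondria by the force that brings them down. That criterion admits anything with similar settling behaviour. Your pellet corresponds to the band or column peak, and the unexpected arrival is nuclear DNA, perhaps from small or damaged nuclei. Overlook it and you will get less depth than you budgeted for, and miss rare variants.

Much of this tissue's nuclear DNA escapes the customary 1,000 × g spin. The next pellet, at 6,000 × g, is no better than unfractionated thorax and may be worse, so please don't submit it.

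Homogenise in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Spin at 1,000 and then 6,000 × g, keeping the supernatant each time, and finally at 13,000 × g. Allow 10 minutes at 4 °C for each. Check the mitochondrial-to-nuclear ratio against reserved homogenate by qPCR, tune the middle force for your species, and send us DNA from the last pellet.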